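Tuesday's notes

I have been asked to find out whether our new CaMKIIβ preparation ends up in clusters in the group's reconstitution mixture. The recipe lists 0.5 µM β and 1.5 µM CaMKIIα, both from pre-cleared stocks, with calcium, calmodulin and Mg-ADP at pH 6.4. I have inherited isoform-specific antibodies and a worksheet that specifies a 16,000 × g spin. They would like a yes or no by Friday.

A pellet reports only those clusters that sediment fast enough to reach it. That matters for β alone, whose clusters seem to be smaller or looser and need 100,000 × g to show up clearly. My tubes, though, contain 1.5 µM α, a threefold excess. With that much α present, β comes down at 16,000 × g, so I will follow the worksheet.

I will induce for 5 min at room temperature, alongside the same protein mixture in EGTA at pH 7.4 with no calcium, calmodulin or ADP. Equal volumes then get 30 min at 16,000 × g and 4 °C. I will probe both fractions for each isoform and work out the share in the pellet, P/(P + S). The α signal tells me whether induction worked. If the β share rises consistently over its control, the answer is yes, and I will send both shares and their ratio.

My report should say that β joins clusters in this mixture. Its tendency to cluster by itself is a separate question.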